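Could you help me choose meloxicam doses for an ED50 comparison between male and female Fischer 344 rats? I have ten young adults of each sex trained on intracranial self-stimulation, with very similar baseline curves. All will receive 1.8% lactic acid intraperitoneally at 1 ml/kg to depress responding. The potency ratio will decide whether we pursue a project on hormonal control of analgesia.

Set the acid concentration for each sex first. At 1.8%, males face a milder challenge, so meloxicam could look more potent in them without any difference in drug action. Pilot ascending concentrations until maximal response rate falls partially and similarly, probably near 1.8% in females and 5.4% in males. Laboratories report mixed findings, so verify this locally. Keep 5.4% away from females, since limited evidence suggests responding can collapse and remain depressed two weeks later. Confirm return to original baseline between tests, and report each ED50 separately with its acid concentration. Their ratio alone cannot establish a hormonal effect.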